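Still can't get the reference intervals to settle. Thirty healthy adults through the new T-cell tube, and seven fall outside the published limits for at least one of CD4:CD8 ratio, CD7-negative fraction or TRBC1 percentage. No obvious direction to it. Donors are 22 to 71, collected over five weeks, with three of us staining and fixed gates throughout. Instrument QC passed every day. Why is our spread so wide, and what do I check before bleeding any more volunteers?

Your spread may be perfectly normal. If the published limits are 95% intervals, three roughly independent measurements will flag about 14% of healthy people, or four of your thirty. Seven or more would happen by chance about one time in eight.

Before bleeding anyone else, count the outliers separately for each measurement. The usual verification rule allows two in twenty, so three or fewer of your thirty, all near the limits, reasonably supports adopting that interval.

If one measurement has more, check these in order:

- The published population or gating may differ. Match the denominator, assess TRBC1 within CD4 and CD8 subsets, and exclude gamma delta cells.
- Age may explain it, since CD7-negative cells and small CD8 clones increase in older donors. Plot against age and review any discrete population, gated on other markers, for TRBC1 restriction.
- Fixed gates may be catching staining shifts that instrument QC misses. Plot by operator, date, sample age and antibody lot, then regate blind using internal negative populations. If operators differ, have all three stain one sample and standardise whichever step varies.
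- A TRBC1-dim subset may straddle your gate. This can be a staining artefact, so treat that percentage as indeterminate and restain with TRBC1 and TRBC2 together before calling it a clone.

If it still fails, test twenty new donors. Only a second failure would push me towards establishing your own interval, which takes about 120. Keep all seven unless you find a technical or clinical reason to exclude them.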